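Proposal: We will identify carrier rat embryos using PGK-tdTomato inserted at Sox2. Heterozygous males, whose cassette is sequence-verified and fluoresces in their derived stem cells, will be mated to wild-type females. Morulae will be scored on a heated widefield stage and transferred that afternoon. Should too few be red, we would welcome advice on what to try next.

Review: Most readers would suspect a defective cassette, but its sequence and its fluorescence in cells answer that. My concern is that a supposedly autonomous marker has been placed in a developmentally regulated gene. Such markers can take on the surrounding gene's start time, for reasons not yet established. If that happens here, dark morulae could include many carriers, and the applicants might abandon a sound line.

In mice, PGK reporters become visible with strong zygotic expression of the host, around the 8-cell stage at Pou5f1 but not until the blastocyst at Sox2. For rats this is only a suspicion, and mouse dates should not be borrowed. The fallback should be to find when rat embryos strongly transcribe Sox2, ignoring maternal RNA, then image individual embryos through that stage beside noncarriers and genotype each. If timing is responsible, carriers should brighten late and the red fraction should approach half. Move scoring and transfer to the earliest stage that separates the genotypes cleanly.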